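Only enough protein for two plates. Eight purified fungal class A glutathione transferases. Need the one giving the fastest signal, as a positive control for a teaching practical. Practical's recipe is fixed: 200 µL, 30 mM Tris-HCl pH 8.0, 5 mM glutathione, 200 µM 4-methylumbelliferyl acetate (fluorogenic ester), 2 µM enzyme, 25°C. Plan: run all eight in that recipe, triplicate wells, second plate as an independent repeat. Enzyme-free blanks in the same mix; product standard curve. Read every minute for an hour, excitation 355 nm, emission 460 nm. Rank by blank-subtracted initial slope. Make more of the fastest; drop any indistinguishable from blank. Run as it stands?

The aim is to find the fastest enzyme in one fixed recipe, so the usual objections to ranking at a single pH and substrate concentration do not apply. An enzyme that is inhibited by 5 mM glutathione, or prefers another substrate, would also disappoint in the practical and can fairly be dropped.

Background deserves a closer look. At pH 8 the ester hydrolyzes spontaneously, and glutathione can attack it directly. However, the blanks contain the same mix, so they capture both reactions, and an enzyme that cannot beat them would make a poor positive control. Glutathione may also lower the pH of this modest buffer and reduce product fluorescence, but that would affect all eight alike.

The remaining question is whether an initial slope can be caught. With 200 µM ester and 2 µM enzyme, there are only 100 turnovers available. At one turnover per minute, the early readings would give a good slope. At one per second, the substrate would be largely gone in about two minutes, and the best enzyme could appear flat. Detector saturation could do the same. The rates are unknown, but neither problem would be hidden: such wells would be far brighter than the blanks from the first reading, and the standard curve would show whether the product or the detector had reached its limit. The planned data therefore distinguish a finished reaction from an inactive enzyme. If several finished that quickly, any of them would serve the practical, so spending scarce protein on a dilution pilot would gain little.

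Run it as it stands. When fitting slopes, look at the raw traces, and count any well that is already high and flat as too fast to measure.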